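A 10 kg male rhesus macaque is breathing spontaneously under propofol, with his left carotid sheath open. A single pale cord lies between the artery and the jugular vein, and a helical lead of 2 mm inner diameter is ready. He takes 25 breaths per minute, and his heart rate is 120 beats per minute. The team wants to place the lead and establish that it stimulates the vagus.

The readings will reflect whatever the coils enclose, so begin with what that cord might contain. The rhesus sympathetic trunk usually accompanies the vagus and can share its covering. Vagal activation tends to slow the heart, while sympathetic activation speeds it. Keeping the epineurium intact, as in human surgery, could therefore capture both nerves and turn the expected slowing into acceleration. Impedance near 2.4 kΩ at 1 kHz would not reveal this.

It follows that separation must precede cuffing. Bluntly free about 3 cm using vessel loops, and follow the trunk along the exposure under magnification. Finding only one cord should suggest fusion. Move a distinct trunk aside, or delicately open the shared covering and separate the nerves without cutting fascicles. Place the two contacts and then the anchor, excluding the trunk from all three.

Next, derive the test from the expected effects. Vagal stimulation may lower this animal's pulse by only about five beats per minute, whereas it may roughly halve his breathing rate. Breathing is thus the clearer signal. Because it takes about 15 seconds to start slowing, use 30-second trains, with at least 30 seconds of rest on either side. Deliver biphasic pulses at 30 Hz and 100 µs per phase, increasing from 0.2 mA.

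Calculate percent change as 100 × (rate − baseline) / baseline. A fall exceeding 20% here means fewer than 20 breaths per minute, which you should expect around 0.8–1.2 mA and confirm by repetition. Do not increase the current to force bradycardia. A rising pulse calls for inspecting for sympathetic tissue, reseating and retesting.

These expectations rest on limited evidence, especially the cardiac reversal, so judge him against his own baseline. Even a successful test cannot exclude sympathetic fibers traveling inside the vagus.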